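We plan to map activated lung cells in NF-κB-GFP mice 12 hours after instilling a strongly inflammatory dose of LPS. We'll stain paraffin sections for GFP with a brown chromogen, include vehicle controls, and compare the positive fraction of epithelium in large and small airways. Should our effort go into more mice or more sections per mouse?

Lung autofluorescence is the usual worry, but it can't affect a chromogen read in bright field.

Before counting replicates, I'd ask whether the response is big enough for the detector, since anything beneath its floor scores zero however often you repeat it. Yeast with partly restored wall chitin, for instance, can look unrestored on dye plates that readily expose strong restoration. In these mice, carbon nanoparticles can inflame the lung yet leave every cell unstained, probably for lack of sensitivity, so responders must be identified by qPCR of purified populations.

That problem needs a mild stimulus. Yours is full-strength LPS, which stains epithelium and macrophages strongly, so counting sections is sound.

Favour more mice, because sections from one lung aren't independent. Sample a few spaced levels per lung, score them blind, and compare large with small airways within each animal, using the GFP stain as planned.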